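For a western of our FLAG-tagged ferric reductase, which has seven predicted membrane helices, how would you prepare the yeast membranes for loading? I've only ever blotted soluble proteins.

Make a crude membrane pellet and don't boil it, because proteins with this many helices often aggregate. Warm it in sample buffer at 37 °C for 15 minutes instead.

- Harvest 20 to 50 OD units, including an untagged control. With a native iron-regulated promoter, induce first with about 100 µM bathophenanthroline disulfonate for four to six hours.
- Bead-beat in 400 µL of cold 50 mM Tris pH 7.5, 150 mM NaCl and 1 mM EDTA with PMSF and protease inhibitors, using six 30-second bursts with cooling between.
- Clear at 500 g for five minutes, then spin the supernatant at 100,000 g for 45 minutes at 4 °C. Without an ultracentrifuge, 20,000 g for 30 minutes usually recovers enough.
- Resuspend in lysis buffer, measure protein, add reducing Laemmli buffer, warm, and load 20 to 30 µg.
- Wet-transfer to PVDF with 10% methanol and 0.02% SDS.

On the first blot, include total lysate and supernatant, and transfer the stacking gel too, so you can locate any losses. If signal sticks in the wells, use sample buffer with 8 M urea and 5% SDS. An unexpected size is common, since hydrophobic proteins often run fast and glycosylation slows them. Endo H should sharpen a smear caused by N-glycans.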